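An assay undercounts whenever its signal needs a further step that true positives can skip. Vaccine laboratories, for example, measure mild Newcastle disease vectors by the damage done to cultured cells. Some cell lines become infected while barely changing in appearance, so the count comes out too low.

Immunologists likewise test whether tumour-reactive T cells recognize healthy cells by measuring the cytokine TNFα. It can stay near background while the T cells plainly release their granules, probably because cytokine production takes stronger stimulation. In each case the event occurs without the chosen sign of it.

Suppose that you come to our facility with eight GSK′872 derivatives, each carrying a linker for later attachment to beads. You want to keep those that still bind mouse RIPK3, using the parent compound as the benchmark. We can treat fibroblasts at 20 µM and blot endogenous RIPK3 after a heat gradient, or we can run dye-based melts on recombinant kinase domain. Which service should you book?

Consider what a derivative must do to be kept. Besides binding, it must move a melting curve, and wherever those two come apart, good candidates are thrown away. Binding corresponds to infection or recognition, and the shift to cell damage or TNFα. With an unresponsive readout, you could conclude that every linker had ruined the compound.

That risk lies with the cellular service. Even unmodified GSK′872 leaves endogenous RIPK3 melting as it does in vehicle, so it provides no benchmark. The reason is unknown. A change of cell line helps the vaccine laboratories, but don't count on it here, since the shift is missing in both mouse and human cells.

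Book the recombinant service, where the parent does respond. Allow 6–12 µg of mouse kinase domain per 25 µl reaction, with threefold dilutions of each derivative from 30 µM and the parent at 30 µM. Confirm by ATP-site competition before discarding any.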